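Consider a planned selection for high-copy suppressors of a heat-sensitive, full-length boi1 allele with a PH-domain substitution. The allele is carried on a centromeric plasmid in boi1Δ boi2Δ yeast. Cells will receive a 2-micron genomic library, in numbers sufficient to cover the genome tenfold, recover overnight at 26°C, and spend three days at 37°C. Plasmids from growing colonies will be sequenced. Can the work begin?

Incomplete sampling of the library is the familiar risk, and tenfold coverage largely answers it. The untested assumption is that a customary, severe condition must stop the starting strain. Stress can activate a cell's own means of coping, and a selection cannot distinguish that rescue from the one being sought. At 37°C, this strain may rescue itself, possibly because raised PI(4,5)P2 assists its PH domain. Irrelevant plasmids would then be sequenced as suppressors.

The plan needs changing, because several alleles of this kind grow at 37°C despite failing at 35°C. Begin by spotting empty-vector transformants beside the wild-type parent at 26°C, 33°C, 35°C and 37°C. If failure at 35°C is confirmed, select there, and retain the centromeric construct, since integration has not produced such alleles. Monitor the actual shelf temperature and put an empty-vector plate in every batch, because upward drift can imitate suppression. Accept a library plasmid only if it restores growth on retransformation while that control stays blank.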